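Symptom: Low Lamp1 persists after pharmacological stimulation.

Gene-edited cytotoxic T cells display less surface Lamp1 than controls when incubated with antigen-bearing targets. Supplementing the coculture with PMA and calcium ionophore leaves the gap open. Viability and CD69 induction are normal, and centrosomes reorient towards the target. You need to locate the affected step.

The customary diagnosis is faulty exocytosis, but this overlooks integrin-dependent contact, which robust secretion needs even with the drugs present. CD69 and centrosome reorientation can both survive its failure.

Run drugs with and without targets, and subtract to obtain the Lamp1 that targets contribute. Losing only that portion suggests defective contact, so test conjugation by flow, ICAM-1 adhesion and integrin pulling first. A weaker drugs-only response suggests defective secretion, provided controls clearly exceed background. Findings differ between laboratories, so confirm that LFA-1 blockade removes the target contribution in your controls.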